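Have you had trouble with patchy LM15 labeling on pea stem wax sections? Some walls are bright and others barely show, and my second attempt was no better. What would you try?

I don't have bench experience of my own, but pectin masking of the LM15 xyloglucan epitope is well documented in pea stem, so I'd try pectate lyase first. Homogalacturonan hides the epitope more in some walls than others, which repeating the same protocol won't change.

After dewaxing and rehydrating, treat sections with 0.1 M sodium carbonate for two hours to remove the methyl esters that hinder the enzyme. Rinse, then apply pectate lyase at about 10 µg/mL in 50 mM CAPS with 2 mM calcium chloride, pH 10, for two hours at room temperature (check your enzyme's preferred pH). Wash, block with 3% milk in PBS, and label with LM15 at 1:10 for 90 minutes, followed by an anti-rat secondary. Use coated slides and dry the sections on overnight, because alkali tends to lift them.

Include two untreated neighboring sections and a treated no-primary control, all imaged at the same exposure. The pattern should tell you the cause:

- If the same cell types are dim in both untreated sections and brighten after digestion, it's masking. Keep the pretreatment and show both conditions in your figure.
- If patches ignore tissue boundaries and move between sections, suspect residual wax. Use three 10 minute changes of fresh xylene for paraffin, or ethanol for Steedman's wax.
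- If you see round blank spots or bright edges, suspect bubbles or drying. Cover the sections generously and incubate in a humid chamber.
- If xylem and fibers are bright without primary, that's lignin autofluorescence, and a far-red secondary should help.

Should some walls stay dim, check that they're intact with Calcofluor, and use LM19 to see whether the pectin has gone, comparing against carbonate treatment alone. Persistent LM19 signal calls for fresh enzyme or a longer digestion. Otherwise, try LM25, which recognizes a broader range of xyloglucan structures, since those walls may simply carry little of the LM15 epitope.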